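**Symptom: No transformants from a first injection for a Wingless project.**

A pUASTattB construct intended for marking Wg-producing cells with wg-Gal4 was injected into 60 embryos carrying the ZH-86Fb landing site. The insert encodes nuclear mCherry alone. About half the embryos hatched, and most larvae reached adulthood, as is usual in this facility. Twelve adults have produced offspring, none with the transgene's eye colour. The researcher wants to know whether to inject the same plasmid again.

**Action:** Yes, repeat with 200 to 300 embryos in the same vector.

An insulated backbone is advisable when the insert encodes untagged Wg, Wnt2, Wnt4, Wnt6 or Wnt10, which can kill without Gal4, probably through hsp70 leak. Labs' results differ for Wg, so such constructs need their own survival checks. This plasmid makes only mCherry, however, and the animals develop normally. Twelve fertile adults can easily include no founder by chance. Keep pUASTattB, count survivors at each stage as usual, and screen the larger batch.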